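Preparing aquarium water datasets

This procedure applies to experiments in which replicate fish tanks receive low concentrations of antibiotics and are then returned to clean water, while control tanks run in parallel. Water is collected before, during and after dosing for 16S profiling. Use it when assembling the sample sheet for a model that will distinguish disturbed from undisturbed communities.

1. Start with the final exposure day, because low-dose shifts can take two weeks to appear.
2. Compare training tanks with same-day controls by Bray–Curtis PERMANOVA at equal depth, permuting tanks, because controls drift too.
3. Assign "disturbed" only where between-group distances exceed control-to-control and baseline distances. Water can lose its signal within a week of washout while skin stays altered, so labelling by dosing history invites false alarms.
4. Mark control-like washout water "no detectable disturbance" and omit unclear sets. Check every date, since evidence on timing is limited.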